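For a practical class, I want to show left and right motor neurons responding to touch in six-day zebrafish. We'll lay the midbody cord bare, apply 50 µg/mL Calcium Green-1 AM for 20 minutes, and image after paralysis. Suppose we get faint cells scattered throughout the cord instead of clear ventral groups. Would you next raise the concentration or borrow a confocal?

Before changing either, consider where the dye first meets the tissue. A reagent that can enter almost any cell becomes selective only through restricted contact. Once everything is exposed, adding more tends to brighten wanted and unwanted cells together, and better optics just resolve the mixture.

A bare cord offers dye to interneurons, and baring it may cut the peripheral axons through which motor neurons probably load. That could explain the scatter, and the short incubation could explain the faintness. Your students might end up describing interneuron responses as motor output.

Keep the microscope and concentration, and change the preparation. Motor neurons load well through muscle that has simply been skinned. Anesthetize new larvae in 0.02% tricaine, peel both flanks, and stop there. Give them a full hour in dye under foil, then wash thoroughly, paralyse, and rinse out the anesthetic. Sensory neurons take up little despite the peeling. The estimates are provisional and borrowed from Rhod-2, but look for most local motor neurons to be labelled, with only about one stray among twenty dyed cells.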